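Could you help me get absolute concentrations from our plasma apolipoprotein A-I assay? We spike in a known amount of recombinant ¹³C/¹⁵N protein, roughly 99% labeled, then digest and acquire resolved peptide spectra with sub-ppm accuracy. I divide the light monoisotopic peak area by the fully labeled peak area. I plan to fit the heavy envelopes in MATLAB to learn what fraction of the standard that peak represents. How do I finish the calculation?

Your concentrations depend on the fitted enrichments, so settle the simulator first. With only its abundances changed, MATLAB's isotopicdist can displace highly enriched peptide peaks by upwards of 5 ppm, far more than your instrument does. Widening the tolerance to compensate admits wrong carbon and nitrogen combinations.

Switch to a direct centroid calculator such as js-emass. Support for that error figure is slim, so test your own setup. Add 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen to the light monoisotopic mass, and require a 100% simulation to agree to much better than 1 ppm.

Next, fit your largest intense peptides over both enrichments, finishing at 0.1 percentage point spacing. Normalize the maxima to 100, match at 1 ppm, and treat unmatched predictions as observed zeros. Take the lowest root mean square error, provided it lies in a compact interior well under about 10.

Finally, calculate each measured peak's fraction f of its whole envelope, using natural abundance for the light form. The endogenous amount is spike amount × (light area/heavy area) × (f_heavy/f_light). Divide that by the plasma volume.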